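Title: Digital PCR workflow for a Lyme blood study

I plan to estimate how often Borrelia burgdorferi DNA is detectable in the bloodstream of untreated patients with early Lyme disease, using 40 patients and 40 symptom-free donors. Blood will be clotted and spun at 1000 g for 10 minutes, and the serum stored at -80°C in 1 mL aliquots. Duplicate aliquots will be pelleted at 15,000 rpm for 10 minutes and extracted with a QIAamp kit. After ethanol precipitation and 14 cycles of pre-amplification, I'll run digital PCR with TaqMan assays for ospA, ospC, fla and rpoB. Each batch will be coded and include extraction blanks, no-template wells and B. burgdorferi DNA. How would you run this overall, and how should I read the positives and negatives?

Clotting blood forms a fibrin mesh that traps cells, including spirochetes, and spinning removes them with the clot. Early Lyme blood often holds roughly one organism per millilitre or fewer, so this loss can leave a serum aliquot with no target. Neither pelleting nor pre-amplification can recover it, and your serum would probably underestimate how often DNA is detectable in blood.

Collect EDTA blood instead, spin gently (roughly 200 g for 10 minutes), and keep the platelet-rich plasma. Pellet several millilitres per replicate if possible, then extract as planned. Keep your coding and controls, separate pre- and post-amplification work, and add whole spirochetes to donor blood before processing, since purified DNA cannot reveal fractionation losses.

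Set the positivity rule beforehand. With clean blanks and donors, signal in both duplicates or at multiple genes is convincing evidence of Borrelia DNA, though not of live bacteria. Retest isolated signals. Negatives mean only that none was detected in that volume and do not exclude Lyme disease. Report both groups' detection rates with confidence intervals.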